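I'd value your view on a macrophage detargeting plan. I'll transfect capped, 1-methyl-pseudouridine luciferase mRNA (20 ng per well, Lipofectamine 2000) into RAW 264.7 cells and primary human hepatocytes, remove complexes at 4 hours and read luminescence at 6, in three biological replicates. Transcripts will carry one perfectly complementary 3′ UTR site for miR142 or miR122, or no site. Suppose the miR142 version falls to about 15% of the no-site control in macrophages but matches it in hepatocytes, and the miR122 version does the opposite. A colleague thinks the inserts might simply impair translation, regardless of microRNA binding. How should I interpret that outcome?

Your colleague's idea makes a clear prediction. If an insert impaired translation by itself, for example by changing RNA folding or yielding a poorer transcript, that construct should underperform in both cell types. In your supposed result, each construct matches the no-site control in one of them. The miR142 version works fully in hepatocytes and the miR122 version works fully in macrophages, so neither is intrinsically defective.

Nor can one cell type simply be intolerant of 3′ UTR insertions, because each expresses one of the inserts normally. Differences in transfection efficiency or overall translation between RAW 264.7 cells and hepatocytes are handled by comparing with the no-site control within each cell type.

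To rescue the objection, you would need a macrophage factor that happens to repress only the miR142 sequence and a separate hepatocyte factor that happens to repress only the miR122 sequence. The microRNAs already fit that description. miR142 is abundant in blood-derived cells, including macrophages, and scarce in hepatocytes, while miR122 is abundant in hepatocytes and essentially absent from macrophages. Both mature sequences are conserved between mouse and human, so the species difference does not disturb the logic. A perfectly complementary site allows Argonaute 2 to cleave the transcript, which is fast enough to produce a large effect within six hours.

Seed-mutant sites or microRNA inhibitors would give direct confirmation of the mechanism, but you do not need them to answer this objection, because the reciprocal design already does so.

I would interpret the outcome as cell-type-specific silencing by the matching endogenous microRNAs. The miR142 site cuts expression by about 85% in these macrophages while preserving it in hepatocytes, which is the detargeting you set out to achieve.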